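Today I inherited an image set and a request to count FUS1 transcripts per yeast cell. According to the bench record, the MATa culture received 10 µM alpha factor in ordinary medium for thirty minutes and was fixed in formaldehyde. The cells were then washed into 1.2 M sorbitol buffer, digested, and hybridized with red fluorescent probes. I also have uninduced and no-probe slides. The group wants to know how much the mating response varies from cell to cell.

Images like these arise when fixation stops a cell with its transcripts in place and labeled probes later bind them, making each transcript a small spot. The sorbitol buffer supports the cells while their walls are digested.

Seeing sorbitol and alpha factor on one page makes me check the order. When living yeast get high doses of both together, as many as a third or so can die over a couple of hours, and their red fluorescence can pass for a response. If that were the design, I would ask for KCl and a viability stain on the combined treatment. But these cells were already fixed when they met sorbitol. It could not have changed their survival or their response, so the buffer stays as it is.

I will outline the cells, set a spot threshold against the no-probe slide, and apply it unchanged to every stack. Then I will count spots in three dimensions, treating bright nuclear transcription sites separately. I will report the distribution, mean and variance for induced and uninduced cells.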